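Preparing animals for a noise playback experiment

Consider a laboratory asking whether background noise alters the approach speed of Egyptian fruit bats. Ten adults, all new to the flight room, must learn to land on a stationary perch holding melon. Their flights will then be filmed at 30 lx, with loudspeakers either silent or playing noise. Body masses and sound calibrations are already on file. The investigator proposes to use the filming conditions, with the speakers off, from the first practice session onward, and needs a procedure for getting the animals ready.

Training under test conditions is usually sensible because it spares animals a transition. With this species, it can fail when the test takes place in near darkness. Naive bats may not learn a perch's location there, apparently because they depend on vision to learn the room, and so they need lit training followed by dim retraining. Here, filming takes place at 30 lx, which already provides enough light for learning. The investigator's proposal is sound, and one light level serves throughout.

1. Install the perch, cameras and silent speakers in their final positions. Mark the perch position so that it can be restored exactly after cleaning, and confirm the illumination with a meter.
2. Bait the perch, and distribute melon around the room in ventilated containers that the bats cannot open. This keeps odour from singling out the target.
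3. Let each bat fly freely until it has found the perch and fed.
4. Begin formal trials, changing the release location between flights. Give three minutes of rest after each landing.
5. Score arrival on the perch as a success even when it takes several approaches. Keep a separate tally of direct landings.
6. Continue until the individual succeeds on at least 80% of trials on two consecutive days. Animals learn at different rates, so the score determines the length of training.
7. Move each qualified bat straight to the experiment, balancing the order of noise and silent trials and leaving the lamps and furnishings as they were.

No dim stage is needed, since the animals will never be tested in dim light. The daily scores will show whether training is progressing. If one bat lags, the ordinary checks apply, including its health, its appetite for the reward and its comfort with handling.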